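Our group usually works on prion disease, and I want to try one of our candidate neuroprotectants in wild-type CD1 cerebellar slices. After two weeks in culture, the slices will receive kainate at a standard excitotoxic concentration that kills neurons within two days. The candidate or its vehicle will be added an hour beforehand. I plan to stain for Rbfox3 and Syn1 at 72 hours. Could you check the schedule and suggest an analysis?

A hasty result could credit your candidate with protection when its slices were simply healthier at the start, or when the challenge failed in that batch. Ordinary controls deal with both risks, and your 72-hour harvest is suitable.

Timing becomes a problem in CD1 cerebellar slices when the insult is RML infection. There, Rbfox3 and Syn1 loss is detectable only around day 140, so an early harvest offers nothing measurable to prevent. Your insult is kainate, which acts directly on glutamate receptors and kills within two days. The damage will already be present when you fix the tissue.

1. Exclude visibly unhealthy slices before treatment, using criteria set in advance. Randomly allocate the rest, with several independent preparations represented in every group.
2. Use four main groups: vehicle alone, candidate alone, kainate with vehicle, and kainate with candidate. Include kainate with an established AMPA/kainate receptor antagonist as a positive control for protection.
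3. Add treatments an hour before the challenge, keeping solvent levels and handling identical.
4. Fix everything at 72 hours and stain in a single batch.
5. With the labels concealed, measure Rbfox3 and Syn1 area in the granule layer at fixed imaging settings. Average three fields per slice, and do not count those fields as independent replicates.
6. Check that kainate with vehicle lowers the signal relative to vehicle alone, and that the antagonist limits the fall. Examine the candidate-only group for toxicity or altered staining.
7. Divide the signal that the candidate preserves by the signal that kainate removes. This gives the fraction of damage prevented, which you should report with a confidence interval that accounts for preparation.

A positive result would show protection against excitotoxic injury, and any claim about prion damage would need its own experiment. For the question you are asking now, run the three-day assay as planned.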